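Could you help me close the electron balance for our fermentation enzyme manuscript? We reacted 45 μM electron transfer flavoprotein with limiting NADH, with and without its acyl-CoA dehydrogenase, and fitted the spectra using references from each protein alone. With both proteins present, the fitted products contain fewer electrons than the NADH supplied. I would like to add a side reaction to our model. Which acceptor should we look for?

Recount the semiquinone first. Partner binding can increase its yield yet weaken its absorbance, making electrons seem to vanish from your fit. Only one protein pair supports this so far, so check directly. Combine preformed semiquinone with dehydrogenase anaerobically, without extra reductant, and compare against their dilution-corrected summed spectra, verifying radical retention by electron paramagnetic resonance (EPR). Next, quantify frozen endpoints with and without dehydrogenase from EPR double integrals, running spin standards and resting protein at identical, nonsaturating settings. Rebuild the balance with those counts, and pursue another acceptor only if a deficit remains.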